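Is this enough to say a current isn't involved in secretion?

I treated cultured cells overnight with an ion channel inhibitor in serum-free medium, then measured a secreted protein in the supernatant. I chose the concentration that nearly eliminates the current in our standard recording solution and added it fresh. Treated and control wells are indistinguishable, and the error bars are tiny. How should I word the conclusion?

Call it inconclusive for now. Medium can weaken some blockers within minutes, even without serum, and tiny error bars cannot reveal underdosing. How widely this happens is uncertain, so test yours.

Incubate your dose, and doses up to several tens of times higher, in assay medium for 15 minutes and overnight with cells. Apply these to voltage-clamped cells alongside drug-free medium and fresh drug in saline. Percentage block is 100 × (1 − treated current / untreated current). If your dose still blocks strongly after overnight incubation, your null counts. Otherwise, repeat with doses that do, adding specificity controls.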